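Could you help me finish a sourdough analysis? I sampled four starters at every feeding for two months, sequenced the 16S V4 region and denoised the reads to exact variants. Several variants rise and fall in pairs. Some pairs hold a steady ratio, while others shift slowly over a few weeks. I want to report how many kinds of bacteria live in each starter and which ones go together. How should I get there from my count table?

Your paired variants could be different 16S copies inside one bacterium, since sourdough lactobacilli carry several. The ratios cannot settle this. Interdependent species can track within counting noise, and true copies can drift when strains carrying them in different proportions replace each other.

Shortlist pairs that correlate within a starter in both counts and proportions. Classify each sequence against a curated database and calculate the pair's identity. Then do the deciding step: BLAST both against whole genomes of both taxa and their relatives, recording each variant's best full-length hit per genome.

Merge a tightly covarying pair when one genome contains both exactly, at separate loci. Keep two organisms, however steady the ratio, when each variant fits its own taxon and misses the other's genomes by far more than the usual 1% or less between copies. If close variants never appear in the same genome, give your totals both ways.

The error rate of these rules is unknown, so compare each merged pair's read ratio with the genome's copy ratio, and look for feedings where one variant is abundant alone.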